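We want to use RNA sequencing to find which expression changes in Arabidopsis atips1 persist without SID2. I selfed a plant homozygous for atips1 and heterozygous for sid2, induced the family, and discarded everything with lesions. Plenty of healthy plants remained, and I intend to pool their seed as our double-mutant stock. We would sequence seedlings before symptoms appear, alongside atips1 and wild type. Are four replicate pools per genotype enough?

Four replicates are reasonable, but genotype the seed parents before pooling anything. In atips1, a single copy of the normally recessive sid2 allele prevents lesions, so about two thirds of your healthy plants are probably heterozygous. Half the pooled seedlings would then retain functional SID2, making SID2-dependent changes appear to persist without it. More replication cannot fix that.

Keep seed only from PCR-confirmed sid2/sid2 plants, and check that a sample stays clean after induction. Dominance may vary with alleles and conditions, and your genotyping will show whether it holds here.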